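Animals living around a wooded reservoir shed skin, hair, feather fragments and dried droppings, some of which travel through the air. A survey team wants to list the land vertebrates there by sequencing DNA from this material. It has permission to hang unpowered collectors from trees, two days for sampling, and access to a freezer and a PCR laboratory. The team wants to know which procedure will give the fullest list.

A species reaches the list only if its DNA lands on a collector, is recovered in the extract, and amplifies. Taking each stage as conditional on the previous ones, we can write:

P(detection) = P(capture) × P(recovery) × P(amplification).

Stickiness can improve only the first factor, and it may reduce the others. Adhesive plate seals fail at amplification, giving bands of assorted lengths across kits and primers, even after inhibitor removal. Paraffin gauze gives short lists, possibly because paraffin hampers extraction or PCR, although that explanation is unconfirmed.

It follows that surface and kit must be selected as a pair. Dry sterile cotton gauze with DNeasy Blood & Tissue can deliver around double the taxa of paraffin at its best, whereas cotton with another kit may lose nearly all of that lead. The remaining steps serve each factor in turn.

1. Particles both settle and blow sideways, so expose 7.5 cm cotton squares to both on decontaminated steel rings. Suspend them from branches for two days, then freeze them at −20°C.
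2. Arrival is sporadic. If each of n independent collectors detects a species with probability p, the overall chance is 1 − (1 − p)^n. A small p demands many collectors, so aim above twelve per site.
3. Handling risks loss and contamination, so extract each square whole. Lyse for one hour without bead beating, and elute twice with 50 µL, incubating for five minutes before the first spin.
4. Primers miss different animals, so use a general vertebrate pair and a mammal pair with a human blocker. Begin at 40 cycles, tune for clean bands of the expected size, and pool triplicates for sequencing.
5. Total DNA and domestic animal detections can look healthy in a weak workflow, so score wild taxa per collector. Add collectors while accumulation curves rise, and never equate non-detection with absence.

The field evidence is thin, and collector area and mounting may explain part of cotton's lead. The team can check by hanging equal-sized alternatives together and randomising the kits.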